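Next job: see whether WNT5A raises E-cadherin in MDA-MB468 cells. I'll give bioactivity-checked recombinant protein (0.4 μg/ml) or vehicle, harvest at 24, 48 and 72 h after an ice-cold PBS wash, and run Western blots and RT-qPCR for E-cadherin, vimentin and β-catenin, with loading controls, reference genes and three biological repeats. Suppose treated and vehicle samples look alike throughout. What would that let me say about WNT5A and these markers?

Let's start with what a flat result could be hiding. We might worry that 72 h is too short for the cells to change state. For that to explain the result, even the transcripts would have to stay still for three days and move only afterwards. WNT5A signalling begins within minutes to hours, and transcriptional changes in these markers usually appear within one to three days. We have three time points and are measuring RNA as well as protein, so a slowly turning-over protein would not conceal the response. An effect of weeks of exposure remains possible, but we have no particular reason to expect it.

Next we should look at where the cells start. MDA-MB468 is already fairly epithelial, with substantial E-cadherin and little vimentin. We could still see E-cadherin rise, provided that the blot is in its linear range, so that comparison is informative. Vimentin has little room to fall, however, and two nearly blank lanes would tell us only that it was not induced.

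Finally, we are measuring total amounts. E-cadherin and β-catenin could move to or from junctions, or a small signalling pool of β-catenin could change, without altering a whole-cell blot. That limits claims about adhesion and signalling, but it does not undermine the measurement of expression.

So we can take the negative result at face value. Bioactive WNT5A at 0.4 μg/ml does not detectably raise E-cadherin, or change β-catenin or measurable vimentin, at the RNA or total protein level in MDA-MB468 cells over 24 to 72 h. Any effect on their behaviour in that window is unlikely to depend on a substantial change in these markers' abundance. We would need a more mesenchymal line to ask whether WNT5A reverses that state, and staining or fractionation to ask about junctions.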